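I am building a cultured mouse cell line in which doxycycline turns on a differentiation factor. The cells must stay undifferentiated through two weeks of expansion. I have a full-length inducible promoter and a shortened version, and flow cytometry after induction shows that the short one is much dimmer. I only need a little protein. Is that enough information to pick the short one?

No, because shortening a promoter can damage its off state too. Yeast GALL is about 50-fold weaker than GAL1 when induced, yet leakier in raffinose, probably because losing one of two paired Gal4 sites impairs Gal80 repression. That does not predict your ranking, so measure it. Integrate each promoter once at the same locus, driving a stable fluorescent protein. Read steady-state fluorescence in your actual expansion medium, subtract reporter-free cells grown alike, and divide both by the corrected, induced full-length signal. Choose the tightest adequate promoter, then check uninduced cultures for differentiation.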